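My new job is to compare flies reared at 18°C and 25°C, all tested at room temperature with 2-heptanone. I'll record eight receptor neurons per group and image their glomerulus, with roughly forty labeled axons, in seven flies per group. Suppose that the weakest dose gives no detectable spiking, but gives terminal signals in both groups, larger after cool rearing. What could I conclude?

These readouts differ in how many cells they combine and in where they sit along the pathway. Summing many cells can expose a common increment that each one's variability hides. Measuring further downstream also admits changes that arise along the way.

I'd have eight neurons against 280 per group. Dismissing the calcium as an artifact could throw away a real response, while crediting its larger size to receptors could put the temperature effect in the wrong place.

So the spike null wouldn't contradict the images. Converging terminals can reveal what electrodes miss, probably by pooling, although that rests on little evidence. I'd accept the response if whole-glomerulus ΔF/F, averaged within flies, exceeded solvent and climbed with dose, ideally with postsynaptic confirmation.

I still couldn't claim greater receptor sensitivity. Cool development is known to be able to raise terminal calcium with no detectable change in firing. I'll extend both spike dose-response curves through clearly effective concentrations. If they overlap while the calcium curves separate, I'll examine synapse number, presynaptic inhibition and terminal calcium regulation before proposing a hidden change in the antenna.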